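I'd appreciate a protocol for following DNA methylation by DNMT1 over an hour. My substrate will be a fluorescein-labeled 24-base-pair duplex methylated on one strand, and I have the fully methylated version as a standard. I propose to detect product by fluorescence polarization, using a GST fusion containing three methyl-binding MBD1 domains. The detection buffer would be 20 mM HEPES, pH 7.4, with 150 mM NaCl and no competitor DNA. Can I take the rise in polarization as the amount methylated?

A quick run could tell you that an active enzyme is dead. On short DNA without competitor, this fusion gives much the same polarization regardless of methylation at 150 mM NaCl, but distinguishes product from substrate well at 300–400 mM. That pattern has not held in every lab, so begin with your own materials.

1. Prepare substrate and fully methylated standard separately at 10–20 nM in your HEPES buffer, with 150, 300 and 400 mM NaCl.

2. On one plate, titrate the fusion from low nanomolar to several micromolar in all six series. Everything else depends on this comparison.

3. Keep 150 mM if the two curves separate well there. If they part only at higher salt, use that. If they never part, check the protein and probes, then try less probe, competitor DNA or another construct. Whether competitor can stand in for high salt is unsettled.

4. Pick a fusion concentration that leaves a wide signal gap. For your pair, a workable starting point is 1.5 µM at 400 mM NaCl, a large excess over the probe. A single MBD1 domain discriminates too weakly to substitute in this assay.

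5. Read mixtures containing 0, 25, 50, 75 and 100% fully methylated duplex at constant total DNA, and confirm that the response is linear.

6. For detection at 400 mM, run the DNMT1 reactions without NaCl, using 20–40 nM substrate and the methyl donor S-adenosylmethionine. Stagger the starts so that all time points finish together.

7. Add an equal volume of 3 µM fusion in 800 mM NaCl and read after 10–15 minutes. The salt also removes DNMT1 from the probe, where it would distort polarization. Adjust this addition if you selected other final conditions.

Convert each reading to percent product using standards in the same final buffer, and report the early linear slope as the activity.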